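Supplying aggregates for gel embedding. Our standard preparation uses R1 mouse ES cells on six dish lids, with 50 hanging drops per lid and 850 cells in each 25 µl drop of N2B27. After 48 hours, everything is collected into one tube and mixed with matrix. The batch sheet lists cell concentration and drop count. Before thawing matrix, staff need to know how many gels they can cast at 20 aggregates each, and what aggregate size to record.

Most people would divide 300 drops by 20 and prepare 15 gels. Those gels would probably be overcrowded, since cells hanging in N2B27 generally assemble into several differently sized aggregates per drop.

1. Photograph ten drops across the lids just before harvest, and average the aggregates in them to get k. Support for this behaviour is limited and gives no dependable multiplier, so use your own count.
2. Include small aggregates when counting and choosing imaging cutoffs, because they enter the gels too.
3. Prepare for (300 × k × fraction recovered)/20 gels. This ties matrix use to what the drops contain.
4. Count a well-mixed sample of the pool. A total well under the estimate points to loss, fusion or an overly high size threshold.
5. Log each drop's count and the full spread of diameters. The average aggregate began with no more than 850/k cells, and individuals will differ.
6. If matched sizes are essential, seed the next batch in non-adherent, round-bottomed wells, where cells in N2B27 merge into one aggregate.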